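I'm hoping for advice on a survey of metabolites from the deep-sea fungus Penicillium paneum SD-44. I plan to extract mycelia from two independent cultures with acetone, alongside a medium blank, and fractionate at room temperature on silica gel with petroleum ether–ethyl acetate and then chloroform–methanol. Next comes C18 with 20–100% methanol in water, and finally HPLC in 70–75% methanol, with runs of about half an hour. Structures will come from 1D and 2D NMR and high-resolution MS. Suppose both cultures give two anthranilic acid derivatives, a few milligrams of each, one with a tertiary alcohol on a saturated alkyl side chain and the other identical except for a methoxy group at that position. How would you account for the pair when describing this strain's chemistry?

An alcohol and its methyl ether, isolated together after several steps in methanol, naturally raise the question of whether the ether formed during purification. The answer depends on what kind of carbon carries the oxygen.

Methanol exchanges readily at hemiacetals and at suitably activated benzylic or allylic positions, where a stabilised cation forms easily. Yours is a tertiary alcohol on a saturated chain. Converting it to the ether would require protonation and loss of water to give a simple tertiary cation, which normally takes strong acid, often with heat, and tends to give alkenes as well. Silica is only weakly acidic, and you are running it at room temperature. The C18 and HPLC steps use aqueous methanol with no acid listed, and the HPLC exposure is only about half an hour. Methanol also cannot directly methylate a hydroxyl group under those conditions. Making milligrams of the ether this way is very unlikely. Esterification of the anthranilic carboxyl group would likewise need acid catalysis or activation, and could not explain a pair that differs only in the side chain.

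Enzymatic O-methylation, on the other hand, is common in fungi. Recovery from two independent cultures shows that the pair is reproducible, and a clean medium blank excludes the medium as their source.

I would describe both as metabolites of P. paneum SD-44: a hydroxylated anthranilic acid derivative and its O-methyl congener, plausibly related through a SAM-dependent O-methyltransferase, with that step presented as a proposal. Support the relationship with the mass difference of 14.016 Da, a methoxy singlet at roughly 3.2 ppm with its carbon near 49 ppm, and an HMBC correlation from those protons to the oxygenated, nonprotonated side-chain carbon. Report the isolation conditions and yields as usual, and count both compounds as part of the strain's chemistry.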